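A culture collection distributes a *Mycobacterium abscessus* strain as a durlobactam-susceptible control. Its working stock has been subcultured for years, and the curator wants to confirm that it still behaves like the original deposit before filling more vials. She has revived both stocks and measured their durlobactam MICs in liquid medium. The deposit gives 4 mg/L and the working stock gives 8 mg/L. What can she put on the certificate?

An MIC reflects both strain and growth conditions, so a ratio of MICs measures change only under those conditions. Unchanged stocks give broth ratios of about 0.5–2. Laboratory mutants lacking PonA1 give 1–2, despite agar ratios above 16. Her ratio of 2 fits either explanation, and replication cannot reliably separate them.

She must therefore measure where they diverge. Spot both stocks on 7H10 agar containing twofold durlobactam dilutions, 1–128 mg/L, and read after five days. Calculate R = working-stock MIC / deposit MIC. An independently repeated R ≥ 4 indicates reduced susceptibility, so she should withhold certification until then.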